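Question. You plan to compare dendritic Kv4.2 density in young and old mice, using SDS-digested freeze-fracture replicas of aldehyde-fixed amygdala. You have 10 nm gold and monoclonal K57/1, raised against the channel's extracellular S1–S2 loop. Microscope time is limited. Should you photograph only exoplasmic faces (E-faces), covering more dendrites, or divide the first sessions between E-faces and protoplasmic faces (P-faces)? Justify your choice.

Model answer. The first option lets a prediction decide where to look. Whenever sampling is confined to the expected location, signal elsewhere goes unrecorded, and a mistaken expectation becomes indistinguishable from an absent target.

Here the prediction is that an antibody against an outer loop will mark the outer leaflet. That is the normal rule, but following it with this antibody could miss essentially all the signal. Both age groups would appear nearly devoid of Kv4.2, and any difference between them would be lost.

I would divide the sessions. In fixed rodent amygdala, K57/1 labels the P-face, as an antibody against the intracellular C-terminus does. This could not be deduced from its immunogen: it is a qualitative observation with no established cause, and it does not overturn the channel's native topology.

I would inspect both faces, label parallel replicas with the C-terminal antibody, and include identically processed knockout tissue. If the P-face label matches the second antibody and disappears in the knockout, I would accept it as specific and spend the remaining time measuring particles per unit area of dendritic P-face at each age.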